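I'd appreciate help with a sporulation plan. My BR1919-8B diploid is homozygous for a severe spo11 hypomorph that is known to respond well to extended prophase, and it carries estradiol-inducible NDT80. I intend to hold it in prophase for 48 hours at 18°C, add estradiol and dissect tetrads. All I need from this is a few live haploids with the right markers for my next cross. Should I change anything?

Keep the plan. A long hold in prophase is a problem when you want to describe how spo11 alleles normally synapse. It takes some severe hypomorphs from rare, partial synaptonemal complex to some in nearly all prophase nuclei, while experience shows little benefit for others, so it can distort a comparison between them.

You are collecting haploids for a cross, and only the yield matters. Your allele responds to extra time, so the rescue is exactly what you want.

Sporulate without estradiol for the 48 hours at 18°C, then induce NDT80 with the dose your lab normally uses for this construct. Let the asci mature, checking them under the microscope, and dissect onto rich medium. Dissect more tetrads than you would for wild type, because improved viability need not be full viability. Replica plate the colonies to find your markers, and confirm mating type as usual.

You need no unarrested comparison or chromosome spreads for this purpose. Arrest, release and pick the segregants you need.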